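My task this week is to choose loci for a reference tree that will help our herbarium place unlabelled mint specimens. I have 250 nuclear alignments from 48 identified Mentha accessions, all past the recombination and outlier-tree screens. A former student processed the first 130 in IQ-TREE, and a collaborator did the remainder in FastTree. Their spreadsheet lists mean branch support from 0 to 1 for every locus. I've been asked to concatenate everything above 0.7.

That column mixes two different measures. FastTree's SH-like values tend to sit well above IQ-TREE's SH-aLRT values, so a single threshold could admit nearly all the collaborator's loci while cutting deeply into the student's. I would partly be selecting on who ran the analysis.

With only 250 alignments, I can afford to score them all alike using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one to a core. I'll total each tree's internal supports, divide by the branch count without dropping zeros, and divide again by 100. Then I can inspect the distribution and apply 0.7.

Calibrating a separate FastTree threshold would mean running about 50 loci both ways and checking more, which saves little here. I have no firm figure for the offset in mints, but the old and new scores will show it.

The reference tree will come from several independent IQ-TREE searches with model selection. Since filtering may not improve accuracy, I'll compare it with the unfiltered tree and document the program, models, threshold and fraction retained.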